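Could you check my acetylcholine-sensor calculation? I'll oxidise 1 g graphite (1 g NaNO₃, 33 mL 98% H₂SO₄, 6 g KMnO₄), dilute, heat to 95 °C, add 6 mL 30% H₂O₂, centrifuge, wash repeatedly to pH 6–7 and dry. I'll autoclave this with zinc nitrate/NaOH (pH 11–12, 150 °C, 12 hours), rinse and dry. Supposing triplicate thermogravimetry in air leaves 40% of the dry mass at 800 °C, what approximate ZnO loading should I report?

The residue equals the ZnO loading if carbon burns away, zinc stays and little other ash remains.

Manganese is the main possible stowaway. The 38 mmol of permanganate would need 95 mmol of peroxide if none had reacted, and only about 59 mmol is supplied. However, graphite oxidation and heating to 95 °C reduce most of it to Mn(IV) or below, which needs at most about 38 mmol. With acid in large excess, the peroxide should therefore leave soluble Mn²⁺, which washes out with the sodium and potassium salts. Ions retained by the graphene oxide might add roughly a percentage point or two of ash, too little to alter an approximate loading.

At pH 11–12, zinc mostly precipitates and becomes ZnO in the autoclave, while rinsing removes sodium nitrate. Any zinc lost as zincate, or oxygen lost from the graphene oxide, changes the product's actual composition, which thermogravimetry then measures.

In the furnace, carbon could reduce ZnO to volatile zinc, but that becomes important at roughly 900 °C, whereas in air the carbon is gone by roughly 650 °C.

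The loading to report is about 40 wt% ZnO in the dry composite, estimated from the residue in air.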